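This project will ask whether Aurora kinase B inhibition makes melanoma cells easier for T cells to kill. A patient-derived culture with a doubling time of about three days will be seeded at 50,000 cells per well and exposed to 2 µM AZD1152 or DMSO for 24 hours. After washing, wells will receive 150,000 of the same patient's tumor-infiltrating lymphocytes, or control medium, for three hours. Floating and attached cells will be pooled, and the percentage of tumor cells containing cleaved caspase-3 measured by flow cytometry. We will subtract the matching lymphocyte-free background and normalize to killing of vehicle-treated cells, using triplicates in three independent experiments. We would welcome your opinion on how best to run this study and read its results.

Short killing assays were developed largely with uniform suspension targets, and assume comparable target numbers and representative recovery. Your adherent cells should meet those conditions reasonably well, since you pool floating and attached cells.

The drug could leave fewer targets and so raise the lymphocyte ratio. With a three-day doubling time, however, controls grow only about 26% in 24 hours. Even complete arrest would give roughly 3 lymphocytes per target against 2.4. With lymphocytes already in excess, the effect on percentage killing should be less than proportional. A much larger shift would require substantial drug-induced loss, which is unlikely this early.

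Slow cycling also means that only about a third of cells will reach mitosis, where Aurora B inhibition mainly acts. That could limit the effect, but would not create false sensitization.

I would run the study as planned, counting parallel wells at lymphocyte addition and identifying tumor cells with a dye or marker, using gates that retain enlarged, polyploid cells. Report raw percentages alongside normalized values. A clear increase after background subtraction, such as 1.5-fold or more, would support greater susceptibility to T-cell killing. Confirm a marginal increase at matched cell counts, and try 48 to 72 hours of pretreatment before accepting a negative result.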